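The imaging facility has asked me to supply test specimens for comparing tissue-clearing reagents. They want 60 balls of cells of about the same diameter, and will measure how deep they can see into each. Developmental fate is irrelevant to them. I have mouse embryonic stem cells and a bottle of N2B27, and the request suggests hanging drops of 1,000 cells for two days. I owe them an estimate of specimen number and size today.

Most people would hang 60 drops plus spares and promise 60 matching specimens. That works with serum and LIF, but in N2B27 I should expect each drop to contain several unequal aggregates. The facility would get extra, undersized specimens, and differences in thickness could pass for differences in clearing. Even four equal aggregates sharing a drop would each reach only 63% of the diameter I had promised.

Since matching matters most, I will change the vessel. Cells in N2B27 do coalesce in non-adherent, round-bottomed wells, so I will seed a counted suspension across a 96-well plate. I will begin near 300 cells per well and try a few rows between 200 and 800 to find a useful diameter. At 48 hours I will verify that each well has a single aggregate, measure it, and keep it apart from the others to prevent fusion. Only then will I quote a size.

The evidence on drops is only qualitative, so if the facility insists on them, I will first photograph ten and count and measure their contents.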